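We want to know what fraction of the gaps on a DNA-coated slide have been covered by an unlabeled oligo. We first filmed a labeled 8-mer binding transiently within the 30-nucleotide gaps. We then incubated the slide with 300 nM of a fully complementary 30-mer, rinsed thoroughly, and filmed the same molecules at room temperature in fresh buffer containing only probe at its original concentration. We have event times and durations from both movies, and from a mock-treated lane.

The usual approach equates the fractional loss of events with the fraction of sites covered, and its flaw appears when free competitor shares the solution with the probe. At 100–600 nM, a complementary oligo can shorten probe dwells in a short gap without any designed toehold, so that some events go undetected. Laboratories differ on this, and such experiments need their own check of dwell and frequency against matched and mismatched competitors.

Here, however, the free oligo was rinsed away, and a bound 30-mer stays put during imaging. Nothing is left in solution to cut a visit short, so ordinary blocking applies.

1. Let N gaps each produce detectable events at average frequency f when open. The first movie has a total event rate R₀ = Nf.

2. Let a fraction θ become covered. Those gaps are silent, leaving N(1 − θ) open.

3. Open gaps see the same probe concentration and buffer as before. Their frequency, dwell time and chance of detection are unchanged, so R₁ = N(1 − θ)f.

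4. Dividing cancels N and f, which gives θ = 1 − R₁/R₀. Compute each rate as events divided by recording time over the same original molecules, including those that went dark.

5. Handling may remove some sites. Take the after-to-before rate ratio s from the mock lane, and correct the estimate to θ = 1 − R₁/(sR₀).

6. Estimate the uncertainty by resampling whole molecules, since each contributes many events.

As an illustration, a corrected rate one quarter of the original would mean that three quarters of the gaps are covered. The durations already recorded allow a quick confirmation that dwell is unchanged, in which case localization totals should give the same answer. No competitor titration or extra dissociation term is needed, and θ can be reported as the coverage.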